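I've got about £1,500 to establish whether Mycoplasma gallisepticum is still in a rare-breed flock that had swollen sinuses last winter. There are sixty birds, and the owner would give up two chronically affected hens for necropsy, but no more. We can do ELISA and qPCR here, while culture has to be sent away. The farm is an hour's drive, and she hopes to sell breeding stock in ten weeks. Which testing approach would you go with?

I'd make qPCR on live birds the main test, supported by ELISA and the two necropsies. Antibodies show exposure, whereas PCR shows the organism is still there.

1. Visit this week, check vaccination and antibiotic history, and take choanal or tracheal swabs and blood from 30 birds, covering every pen and favouring those previously affected. That gives roughly 95% confidence of detecting 10% prevalence, assuming good test sensitivity.
2. Run swabs in pools of five with an inhibition control, and sera individually. Include M. synoviae in the PCR.
3. If the pools are negative, necropsy the two hens and test sinus, trachea and air sac, adding Avibacterium paragallinarum. A positive pool spares them.
4. If PCR remains negative, resample at week five or six, including all sale birds, and keep the flock closed meanwhile.

I'd provisionally allow £500 per round, £250 for necropsies and £250 for travel and retests. Culture is slow and easily overgrown, so it's only worth sending away if you need susceptibility testing.

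Two rounds negative by both methods are good evidence of freedom. Treat confirmed seropositive, unvaccinated birds as probable carriers even with negative PCR. Include this year's growers, since antibodies in them indicate spread since winter.

Warn the owner before she takes deposits that infection passes through eggs and antibiotics won't reliably clear it.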